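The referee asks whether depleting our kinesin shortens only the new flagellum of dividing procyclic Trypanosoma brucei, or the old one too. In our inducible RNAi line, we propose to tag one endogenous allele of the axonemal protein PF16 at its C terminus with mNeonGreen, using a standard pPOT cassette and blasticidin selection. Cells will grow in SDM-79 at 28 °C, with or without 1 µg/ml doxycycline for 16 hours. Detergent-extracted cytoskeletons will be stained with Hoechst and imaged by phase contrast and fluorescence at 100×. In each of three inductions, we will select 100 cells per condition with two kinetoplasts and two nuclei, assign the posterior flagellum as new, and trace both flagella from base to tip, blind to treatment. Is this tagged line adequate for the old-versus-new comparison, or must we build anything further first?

A constitutive PF16 tag labels both flagella alike, so the first issue is whether they can be distinguished without an age marker. In procyclic cells with two kinetoplasts and two nuclei, the new flagellum arises from the posterior basal body. A short new flagellum can reduce kinetoplast separation, but is unlikely to reverse that order. The new flagellum is still growing at this stage, which the comparison with uninduced cells at the same stage allows for.

The tag itself is unlikely to mislead. PF16 is a central pair protein that survives detergent extraction and marks essentially the whole axoneme beyond the transition zone. One allele remains untagged, both conditions carry the same tag, and phase contrast provides an independent view of the flagellum.

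Timing matters more. Assuming a typical cycle of about nine hours, a cell dividing at 16 hours was born roughly seven to eight hours after induction. About half of such cells inherited a flagellum assembled in the preceding cycle, when the kinesin may already have been declining. Normal old flagella beside short new ones would therefore answer the referee directly, but short old flagella could have either shrunk or been built short. A pulse-labelled line could separate those histories, although earlier sampling addresses the same risk much more cheaply. At about eight hours, nearly all old flagella will have been largely assembled before induction. Even at 16 hours roughly half should predate it, so a persisting population of full-length old flagella would argue against general shrinkage.

With high confidence, the tagged line is adequate and nothing further needs building first. Proceed as proposed, adding an eight-hour sample from each induction to help interpret any shortening of the old flagellum.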